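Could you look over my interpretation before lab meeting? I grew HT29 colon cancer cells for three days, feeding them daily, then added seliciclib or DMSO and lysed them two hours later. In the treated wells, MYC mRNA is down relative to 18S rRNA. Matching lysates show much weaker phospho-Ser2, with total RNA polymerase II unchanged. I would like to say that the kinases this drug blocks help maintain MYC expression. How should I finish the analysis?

A rushed write-up might credit CDK9 alone, although seliciclib also inhibits CDK2 and other kinases. Your wording avoids that, and your reading of the direction is sound.

Direction becomes doubtful when cells have had time to adapt. After a day in this kind of drug, a transcript can be back at or above control despite low phospho-Ser2. After several days of flavopiridol, zebrafish can recover the phosphorylation itself. Such experiments need RNA and blots both early and at harvest. Your cells saw the drug for only two hours, and you confirmed inhibition at that time, so you can analyse them as planned.

For each independent experiment, subtract the 18S Ct from the MYC Ct, then subtract the DMSO value from the treated value. Report 2^(−ΔΔCt) with its confidence interval. Beside it, show phospho-Ser2 over total polymerase II, relative to DMSO.

Say that acute treatment lowers MYC mRNA, consistent with the targeted kinases maintaining it. If you later want to single out CDK9, deplete it genetically and verify the protein loss.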